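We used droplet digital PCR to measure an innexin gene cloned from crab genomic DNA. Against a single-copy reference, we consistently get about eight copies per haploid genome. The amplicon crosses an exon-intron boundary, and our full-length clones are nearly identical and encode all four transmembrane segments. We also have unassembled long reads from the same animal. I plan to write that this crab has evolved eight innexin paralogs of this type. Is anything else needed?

Your droplets count targets without revealing what carries them. Eight integrated copies of a large DNA virus, each bearing one intact, intron-containing innexin, would give the same reading.

Pull out the long reads containing your amplicon and extend their consensus both ways until the flanks diverge. Search the encoded proteins with viral polymerase, capsid and envelope profiles. Then run droplet assays on two distant parts of that unit, using the same reference. If it is viral and those also read about eight, the virus probably explains your count. Confirm the linkage in the reads, and exclude virus-borne innexins from your paralog total.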